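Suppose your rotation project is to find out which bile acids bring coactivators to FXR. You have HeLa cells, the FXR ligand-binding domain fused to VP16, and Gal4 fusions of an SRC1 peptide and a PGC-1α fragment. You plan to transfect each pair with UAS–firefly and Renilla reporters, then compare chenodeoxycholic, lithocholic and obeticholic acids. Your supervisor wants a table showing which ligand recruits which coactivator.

That plasmid list lacks FXR's partner, RXR. Although Gal4 handles DNA binding, recruitment can still need RXR, perhaps because overexpressed FXR outnumbers the cell's supply. Without it, even obeticholic acid can appear not to recruit PGC-1α, and weaker bile acids can look falsely negative with SRC1.

So cotransfect unfused RXRα plasmid, titrating from about 5 ng per well of a 96-well plate. The evidence is narrow, so pilot both coactivators with and without it, using vehicle, strong agonist and weak agonist at equal total DNA. Keep the lowest dose that responds reliably.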